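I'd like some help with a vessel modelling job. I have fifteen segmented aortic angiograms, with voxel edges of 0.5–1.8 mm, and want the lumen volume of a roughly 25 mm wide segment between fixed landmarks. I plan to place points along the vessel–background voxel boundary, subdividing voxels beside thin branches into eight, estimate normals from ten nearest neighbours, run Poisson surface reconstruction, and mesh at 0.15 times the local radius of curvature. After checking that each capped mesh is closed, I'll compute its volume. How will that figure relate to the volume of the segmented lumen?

You are comparing a smooth surface with a staircase of voxels, so the question is whether their differences cancel. For a radius of 12.5 mm, the fractional volume error is about twice the mean wall displacement divided by the radius. A systematic shift of 0.1 mm gives 1.6%, and a 5% error needs about 0.3 mm all round.

Poisson reconstruction could shrink the wall by smoothing it, but your points lie on the vessel–background boundary, so the fit cuts off protruding corners and fills recesses in nearly equal measure. Even your coarsest voxels give about 14 samples across the diameter. Smoothing over roughly 1 mm would move a wall of this curvature inward by only about 0.04 mm, under 1% in volume. Ten-neighbour normals will be somewhat noisy, but should add little net bias if consistently oriented. Thin branches are more vulnerable, though they contribute little volume. Using the centres of the outermost lumen voxels would introduce an inward offset that does not cancel, but your boundary placement avoids that.

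Meshing does add a one-sided error, because flat triangles lie inside a convex wall. Taking 0.15 times the radius as the edge length gives about 1.9 mm, or 42 edges around the circumference. The corresponding polygon loses only about 0.4% of the circle's area, which is too little to matter for most purposes.

I would expect each mesh volume to match the segmented lumen closely, to roughly 1–2%, probably slightly low and with the best agreement in the finer scans. You can confirm this against the voxel count multiplied by voxel volume, clipping both at the same landmark planes and treating branches alike. Your procedure is sound for this segment, although any error in the original segmentation will carry through to the mesh.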